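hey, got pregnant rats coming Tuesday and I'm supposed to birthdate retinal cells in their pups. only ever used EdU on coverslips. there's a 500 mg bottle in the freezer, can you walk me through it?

Give each dam one intraperitoneal injection, then stain the pups' retinal sections much like coverslips. First confirm protocol approval, gestational age on arrival, and a trained injector.

1. Choose E14 for mostly ganglion, horizontal and cone cells, or E17 to E18 for amacrines. Most rods, bipolars and Müller glia need postnatal pup injections.

2. Dissolve EdU at 5 mg/mL in warm saline and filter sterilize. Weigh it in a hood, as it's a potential mutagen.

3. Inject 25 mg/kg, or 1.5 mL per 300 g. Your bottle covers about 60 doses. EdU is toxic to dividing cells, so going higher can mean fewer pups. If your first litters are small and labeling is strong, move toward 10 mg/kg.

4. Collect eyes around P21, once layers are mature. Open the cornea, fix for an hour in 4% paraformaldehyde, cryoprotect and section.

5. Click before antibody staining, and count bright nuclei, since continued division dilutes the label.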